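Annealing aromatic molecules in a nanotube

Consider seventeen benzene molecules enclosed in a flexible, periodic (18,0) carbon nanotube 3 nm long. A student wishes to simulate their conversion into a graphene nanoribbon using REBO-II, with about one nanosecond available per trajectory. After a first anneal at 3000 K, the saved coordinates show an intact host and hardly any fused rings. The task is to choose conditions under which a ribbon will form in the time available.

Hydrogen plays two roles here. It obstructs bonding between molecules, yet it also terminates the edges of a flat ribbon. Driving it off as fast as possible therefore favors cages and incipient inner tubes. Extra heat is no remedy, because the host becomes unstable.

The practical solution is to lower the isolated C–H bond energy from 4.53 eV to roughly 3.7–4.0 eV. Increase the exponent β of the attractive C–H term from 1.4344 to 1.54 Å⁻¹, which gives about 3.8 eV, and allow released hydrogen to remain and rebind.

Anneal for 1 ns at 3000 K at each β from 1.50 to 1.57, in increments of 0.01, and minimize. A good product is rich in hexagons, retains about 0.3 bound hydrogens per guest carbon, and has atoms averaging about 0.6–0.8 Å from their best-fit plane. Persistent hydrogen-rich fragments call for a larger β, and bare, curling sheets for a smaller one.

These settings rest on a few small systems. Try several packings, and rescan whenever diameter, loading, temperature or duration changes.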